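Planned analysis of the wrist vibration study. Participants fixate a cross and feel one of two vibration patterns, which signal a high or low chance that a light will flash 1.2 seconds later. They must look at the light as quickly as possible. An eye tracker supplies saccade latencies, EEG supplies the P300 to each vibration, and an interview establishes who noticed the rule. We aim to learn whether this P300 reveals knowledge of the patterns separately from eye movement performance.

A saccade is a speeded response, and someone who understands the vibrations may still wait passively on many trials. Averaging by pattern could therefore confuse knowing with preparing. Results from different groups conflict, so the analyst should test that possibility in these recordings.

1. Retain correct trials with steady fixation until the flash. Measure parieto-occipital amplitude 300–600 ms after vibration onset, separating session halves and awareness groups.
2. Within each person, couple every low-chance trial to an unused high-chance trial whose saccade latency is within 5 ms, preferring the closest in time. Average the high-minus-low amplitudes. Repeat at 10 and 15 ms.
3. Among high-chance trials, pair the shortest-latency third with the longest-latency third, and average short minus long.
4. Plot both estimates beside the all-trial difference, with intervals from resampling participants. Check latency overlap, leftover imbalance and who supplied the pairs.

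If step 2 removes the difference and step 3 reproduces it, we will attribute the P300 to using the vibration and assess knowledge by interview. A difference that withstands every tolerance will indicate sensitivity beyond saccade speed. Sparse pairs may leave the question open.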